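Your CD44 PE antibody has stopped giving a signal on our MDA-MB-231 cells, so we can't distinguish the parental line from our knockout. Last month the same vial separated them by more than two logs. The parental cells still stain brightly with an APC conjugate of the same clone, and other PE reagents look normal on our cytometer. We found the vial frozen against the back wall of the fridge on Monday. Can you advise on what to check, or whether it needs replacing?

The vial needs replacing, as freezing has almost certainly damaged the conjugate. PE is a large fluorescent protein, and freezing can denature it and aggregate the conjugate, which thawing won't reverse. Your bright APC staining shows that the cells still carry the epitope, and your other PE reagents show that the laser and detector are working.

If you'd like confirmation, stain antibody capture beads suited to the antibody's host species with this vial, and use a working PE antibody in a separate tube. Dim or negative beads with this vial alone confirm the failure. Bright beads would mean that the PE still fluoresces, leaving either lost antigen binding or a staining error, so repeat once on parental cells with a fresh dilution. I wouldn't try to compensate by adding more antibody, because any recovered signal would be unreliable.

In the meantime, you can use the APC conjugate to distinguish parental from knockout cells, with unstained cells and a viability dye as usual. Avoid combining the two conjugates in one tube, since they compete for the same epitope. Repeat any experiments stained with the PE vial since its last good result, particularly sorts or clone screens, because CD44-positive cells could have been scored as knockouts.

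To arrange a new vial, send us the catalogue and lot numbers, your order details and the plots from before and after, and mention the freezing so that we can check what replacement options apply. When it arrives, run a short titration around your previous working amount on both lines. You should see roughly the original two-log separation again.

Store it at 2 to 8 °C in a light-proof box on a middle shelf, away from the back wall and cold air outlet. It's also worth putting a min/max thermometer in that fridge and testing any reagents stored beside the frozen vial, especially PE, APC and their tandems.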